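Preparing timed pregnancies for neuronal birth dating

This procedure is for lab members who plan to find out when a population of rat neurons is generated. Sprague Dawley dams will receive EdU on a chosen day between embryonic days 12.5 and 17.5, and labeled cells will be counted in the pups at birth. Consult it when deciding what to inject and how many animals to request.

Dams given more than 25 mg/kg of EdU deliver smaller litters, while 10 or 25 mg/kg makes little difference to their size.

1. Inject 25 mg/kg once. This distinguishes neurons by injection day and keeps normal yield estimates usable, whereas the roughly 50 mg/kg familiar from BrdU work costs pups.
2. Begin with two or three of your planned dams, so that you can adjust before ordering more.
3. Compare live births with untreated records and stain one pup per litter, because you need both enough animals and countable nuclei.
4. If regions generated on the injection day stain weakly, check permeabilization and remake the click buffer before considering more EdU. Changes at the bench cannot shrink a litter.
5. If staining is strong but litters are small, try 10 mg/kg with vehicle-injected controls to help reveal any handling effect. A gain in pups is unproven, and support for detection at that dose is only informal, so confirm that your cells can be counted.
6. When births and staining are both satisfactory, complete the series at 25 mg/kg.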